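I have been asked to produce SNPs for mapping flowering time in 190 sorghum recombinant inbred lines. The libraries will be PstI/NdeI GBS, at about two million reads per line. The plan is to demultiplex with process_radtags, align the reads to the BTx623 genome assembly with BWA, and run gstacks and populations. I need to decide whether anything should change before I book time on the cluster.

I should run the pipeline as planned. Deep plant GBS would concern me if I were building a reference from the reads, because cstacks can silently lose shared tags, and near-identical tags in such a reference hide SNPs. I would then merge the pooled consensus sequences with ustacks -m 1 and collapse the redundant tags.

Here, though, the reads go straight to an assembled genome. Mapping positions define the loci, so cstacks never runs and there is no tag reference to collapse. I will book the time and call SNPs from the BTx623 alignments.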